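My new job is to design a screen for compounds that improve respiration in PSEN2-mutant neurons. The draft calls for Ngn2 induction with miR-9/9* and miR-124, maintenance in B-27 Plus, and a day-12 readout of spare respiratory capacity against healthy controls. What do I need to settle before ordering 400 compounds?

I need a deficit to rescue, and this medium can leave mutants looking normal at day 12, probably because its antioxidants buffer their stress. Moving to a B-27 minus antioxidants recipe on day 5 reveals the loss by day 12 with our microRNAs, whereas Ngn2 alone would need until day 20.

Other groups' experience is uneven, so I want to see it here. I'll run mutants and controls in both media, measuring capacity and cell counts at both ages. If the recipe gives a bigger gap twice and controls stay healthy, I'll screen in it. The library order waits for that pilot.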